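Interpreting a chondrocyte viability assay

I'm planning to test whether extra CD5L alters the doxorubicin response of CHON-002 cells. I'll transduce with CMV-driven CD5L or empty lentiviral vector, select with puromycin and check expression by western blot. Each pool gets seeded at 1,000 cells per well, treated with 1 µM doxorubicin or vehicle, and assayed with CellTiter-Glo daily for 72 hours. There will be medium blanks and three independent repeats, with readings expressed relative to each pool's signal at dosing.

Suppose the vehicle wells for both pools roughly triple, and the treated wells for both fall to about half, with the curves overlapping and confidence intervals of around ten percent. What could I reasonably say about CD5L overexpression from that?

The first thing I'd check is whether transduction or CD5L changed baseline growth, since that could masquerade as altered drug sensitivity. Both pools went through selection, each is normalised to its own starting signal, and both triple in vehicle, so any such effect is too small to matter here.

CellTiter-Glo works best as a cell count in uniformly growing cultures with steady ATP per cell. Doxorubicin-treated survivors can enlarge or change their metabolism, so half the signal needn't mean half the cells. To hide protection, though, CD5L would have to lower ATP per cell by just enough to cancel the extra survival at every time point, which is unlikely.

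Overexpression designs also tend to assume the protein stays in the cell, whereas CD5L is secreted. A thousand cells might supply roughly nanograms per millilitre, well below plasma levels. That limits extrapolation to added CD5L, but you are still testing overexpression.

Provided the western confirms expression, you can say that CD5L overexpression did not detectably alter CHON-002 growth or the ATP-based viability response to 1 µM doxorubicin over 72 hours. The response left room to see either protection or sensitisation, although differences of roughly ten to fifteen percent remain possible.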